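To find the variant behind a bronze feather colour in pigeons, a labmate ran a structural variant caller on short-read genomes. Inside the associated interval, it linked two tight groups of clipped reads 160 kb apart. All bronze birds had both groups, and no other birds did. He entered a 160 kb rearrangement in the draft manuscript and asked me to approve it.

I would hold that claim. Reads from DNA absent from the reference can gather on a short repeat at an unbroken site, producing equally tight, bronze-specific clipping. Sequence across each candidate site using long-range PCR and long reads, preferably in homozygotes of both genotypes, allowing for unexpectedly long products. Then splice the recovered allele into the reference and remap all the birds. Both groups should disappear if it explains them, while a remaining group suggests faulty assembly or another variant. Until then, the manuscript should say only where the associated reads map.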